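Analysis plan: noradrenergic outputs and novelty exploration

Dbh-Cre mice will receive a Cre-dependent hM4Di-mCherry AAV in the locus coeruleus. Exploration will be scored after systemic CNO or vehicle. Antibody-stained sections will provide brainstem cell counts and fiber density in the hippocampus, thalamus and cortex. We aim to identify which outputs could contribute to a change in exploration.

Candidate outputs will be mapped with unfused mCherry, and fusion staining will be reported as detectable receptor. In the ventral tegmental projections of TH-Cre mice, the fusion can label less territory than unfused mCherry. That mismatch is not established for the locus coeruleus, but it would matter, since CNO acting at cell bodies could reduce output through unstained axons.

Several mice per construct will be matched for serotype, promoter, titer, injection and expression time. Corresponding brainstem and forebrain sections will be stained in one batch and imaged with fixed settings. Fiber density in each target will be compared against the number and position of labeled cells. No target will be described as spared without measuring norepinephrine release there in intact mice, with and without CNO.

If the constructs label different cell populations, interpretation will await co-expression of the receptor with a distinguishable cell-filling reporter. If populations and fiber maps both agree, the fusion map will supply the candidate list. If mCherry extends further from matching populations, every additional target will join that list as potentially affected.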